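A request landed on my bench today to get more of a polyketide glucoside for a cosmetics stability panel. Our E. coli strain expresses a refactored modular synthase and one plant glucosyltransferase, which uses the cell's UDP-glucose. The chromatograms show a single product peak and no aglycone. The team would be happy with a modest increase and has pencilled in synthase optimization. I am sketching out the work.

Most people would start with the synthase, and here I agree. I would hesitate if we had installed a TDP-deoxysugar pathway. Such a pathway can slash polyketide output while leaving conversion complete, and deleting the host's competing uses of TDP-4-keto-6-deoxy-D-glucose can then recover a great deal.

Our transferase takes UDP-glucose directly, however. The product never passes through that TDP intermediate, so I have no reason to spend weeks removing rmlC, wecDE and vioAB.

I will try an editing thioesterase at several expression levels and, separately, restore any native docking domains replaced during refactoring. Each construct will be grown beside its parent in three biological replicates. I will choose by absolute glucoside titre, measured against its own standard with recovery checked, and then combine the changes that help. Gains of some tens of percent would be plausible and would meet the request.

I will keep aglycone in the analytical method in case the improved synthase starts to outpace the transferase. The thioesterase constructs can be designed this afternoon.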